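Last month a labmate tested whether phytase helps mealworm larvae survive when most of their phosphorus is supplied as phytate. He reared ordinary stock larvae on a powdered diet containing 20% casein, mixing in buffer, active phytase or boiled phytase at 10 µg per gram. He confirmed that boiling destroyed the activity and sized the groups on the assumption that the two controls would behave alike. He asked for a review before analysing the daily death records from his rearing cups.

Go ahead with the planned comparison, using a Cox model that accounts for rearing cups. Boiled enzyme can partly rescue animals that cannot extract protein from their food, and such experiments need an unrelated protein control and enough animals to resolve an intermediate group. These mealworms, however, digest protein normally, and every gram of their diet offers 200 mg of accessible casein. Another 10 µg has no meaningful food value. It was reasonable to expect boiled phytase to behave like buffer, and he needs neither an extra group nor a larger sample.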